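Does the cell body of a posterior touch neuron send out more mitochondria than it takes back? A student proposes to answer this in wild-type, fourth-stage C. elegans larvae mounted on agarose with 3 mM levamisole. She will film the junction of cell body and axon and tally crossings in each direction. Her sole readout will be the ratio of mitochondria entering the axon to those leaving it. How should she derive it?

Start with how the tallies arise. If mitochondria enter the axon at an average rate a and leave at an average rate b, a movie of duration T contains about E = aT entries and L = bT exits. Dividing gives E/L as an estimate of a/b. The duration cancels, as would any factor that scaled both rates equally. The ratio describes the balance of traffic and says nothing about its volume.

The moving fraction, which is movers divided by all mitochondria, does depend on how much is in motion. In these neurons at this stage, 3 mM levamisole roughly doubles it relative to drug-free restraint under a membrane. Anyone seeking baseline motility or turnover should therefore omit the drug.

Algebra alone cannot guarantee that a drug spares a/b, but here it does. In fourth-stage posterior touch neurons, about two mitochondria enter the axon for each one that leaves, whether the worm is held by levamisole or by a membrane. Since this ratio is the student's only readout, her preparation suits the question.

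The procedure follows from the definition.

1. Keep the dose and the time in levamisole alike for all larvae.

2. Place a counting line at the same position at the base of each axon, and define how far a mitochondrion must pass it to count.

3. Check that jitter is smaller than that distance and that faint mitochondria are visible travelling either way. Missing them in one direction would distort the ratio.

4. Count E and L over the same interval, filming long enough to include several exits, because a tiny denominator makes the estimate unstable.

5. Calculate E/L for each animal and summarize across animals. A value above one means that more mitochondria are sent out than return.

She should go ahead with the levamisole pads and report the ratio as planned.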